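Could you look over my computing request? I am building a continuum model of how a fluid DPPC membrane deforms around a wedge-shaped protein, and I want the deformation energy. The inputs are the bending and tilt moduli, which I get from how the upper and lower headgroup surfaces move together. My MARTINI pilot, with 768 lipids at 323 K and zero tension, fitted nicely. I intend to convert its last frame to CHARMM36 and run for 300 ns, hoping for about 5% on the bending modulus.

Raise the request to at least 1,800 lipids before you convert anything. The two leaflets move together only below a decoupling wavevector, qd, which is about 1.1 nm⁻¹ for MARTINI DPPC but 0.82 nm⁻¹ in CHARMM36. The necessary lipid count goes as 1/qd², so the pilot's success does not carry over. Even on a tight allocation, keep 1,500 as your minimum.

Next, confirm the geometry. With N lipids of area a = 0.63 nm², the side is L = √(Na/2), and the available wavevectors are q = (2π/L)√(i² + j²) for integer i and j. Keep nonzero values under 0.9qd, or 0.74 nm⁻¹. Your proposed box leaves just 0.40 and 0.57 nm⁻¹ to determine three unknowns, and extra time adds no others. The larger one provides 0.26, 0.37, 0.53 and 0.59 nm⁻¹.

Ask for more time as well. Atomistic undulations are slow, and several hundred nanoseconds will probably miss your target. I would request a tensionless microsecond with room to extend.

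Once the run has equilibrated, Fourier transform each leaflet's phosphorus surface, normalizing by area, and average C(q) = Re⟨h₊(q)h₋(q)*⟩ over frames. Then fit

L²q⁴C(q)/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴].

Let qd vary along with the bending modulus κ and tilt modulus κθ. Reset the cutoff from the result and refit. Few box sizes underlie this advice, so be ready to go bigger if fewer than four magnitudes survive.

Get uncertainties from the disagreement between wavevectors of equal length and from moving the cutoff. Expect κ near 26 kT and κθ near 60 mN/m. Your pilot cannot confirm convergence, because MARTINI's κ runs 10–15% higher and its κθ is about double.

Finally, calculate the protein's deformation energy across the whole set of acceptable fits. In DPPC, κθ trades off against qd, so the tilt contribution may be much less certain than one best fit suggests.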